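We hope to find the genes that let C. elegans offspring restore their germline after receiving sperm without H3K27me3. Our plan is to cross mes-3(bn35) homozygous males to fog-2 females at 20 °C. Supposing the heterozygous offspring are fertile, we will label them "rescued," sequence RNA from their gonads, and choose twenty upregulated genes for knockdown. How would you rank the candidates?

Before ranking anything, test the "rescued" label. Heterozygous hermaphrodites from these fathers are mostly sterile when mothers are mes-3/+; fem-2(ts), reportedly only if both maternal mutations are present. Your worms might be fertile without any rescue.

Run that cross alongside yours using mes-3(bn35)/hT2-GFP; fem-2(b245ts). Shift L4s from 15 °C to 24 °C, then mate their feminized, GFP-positive daughters to first-generation homozygous males or heterozygous controls raised at 15 °C. Keep broods at 15 °C and compare sterility between fathers, genotype by genotype. Hold the sequencing until this positive control works and you have checked maternal background and temperature.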